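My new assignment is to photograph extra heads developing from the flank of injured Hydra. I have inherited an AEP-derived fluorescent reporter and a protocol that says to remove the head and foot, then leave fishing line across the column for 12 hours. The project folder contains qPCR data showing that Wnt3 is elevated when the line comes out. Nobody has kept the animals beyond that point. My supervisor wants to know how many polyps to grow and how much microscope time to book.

First I must test the reporter's parental stock beside Basel, before booking anything. Basel and 105 form ectopic heads after this injury, but AEP can give essentially none, so growing more reporter animals may achieve nothing.

The qPCR cannot reassure me. All three strains upregulate Wnt genes at 12 hours, and our result only confirms a wound response.

For the pilot, I will remove heads and feet from both stocks, immediately impale them transversely at mid-column, and withdraw the line after 12 hours. Impaled intact animals will be my negative control. Four days after injury, I will count ectopic tentacles on each animal.

If Basel responds and our stock does not, I will suspect background before technique and move the project to Basel. The evidence for the strain difference is limited, so my own pilot frequencies will set the sample size.

If we later want aboral heads, I will thread Basel lengthwise for 12 hours and then remove the oral half, since the regenerating oral end would otherwise suppress them.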